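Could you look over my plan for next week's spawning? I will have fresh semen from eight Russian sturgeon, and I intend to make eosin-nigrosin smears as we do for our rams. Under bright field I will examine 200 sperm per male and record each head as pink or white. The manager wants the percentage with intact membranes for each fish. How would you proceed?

Pink and white counts arise because damaged membranes admit eosin and intact ones exclude it. Staining becomes a problem in fresh Russian sturgeon semen when you measure dimensions, since standard Diff-Quik or two minutes of plain eosin swells the heads. Your score depends on dye uptake and involves no sizes, so eosin-nigrosin is suitable.

Make the smears as you planned and count 200 cells per male. Divide the number of white heads by the total counted, multiply by 100, and give the manager that figure as the percentage with intact membranes.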